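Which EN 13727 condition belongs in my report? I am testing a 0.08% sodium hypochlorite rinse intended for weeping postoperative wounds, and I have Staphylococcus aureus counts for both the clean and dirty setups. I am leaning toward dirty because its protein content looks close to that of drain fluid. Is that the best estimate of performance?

Report both, but add a third, because the kind of organic matter counts for more than the protein total. Dirty can undersell your rinse, probably through quenching by erythrocytes, and clean can oversell it by several logs. Neither supplies enough chlorine-consuming peptides.

Resuspend your staphylococci in broth with 15 g/L casein and 5 g/L soy peptones. Hold 1 mL with 1 mL of 0.3% albumin for two minutes, then add 8 mL rinse. You get 2 g/L peptone and 0.3 g/L albumin, much closer to similarly diluted acute exudate. Validation is sparse, so cross-check with filtered drain fluid.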